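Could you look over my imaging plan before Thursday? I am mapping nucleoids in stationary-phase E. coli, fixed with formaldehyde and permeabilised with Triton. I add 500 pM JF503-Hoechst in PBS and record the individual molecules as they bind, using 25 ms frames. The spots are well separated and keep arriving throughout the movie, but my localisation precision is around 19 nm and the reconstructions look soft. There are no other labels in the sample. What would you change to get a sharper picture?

Change the buffer first. Replace PBS with fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after adding MEA. No oxygen scavenger is needed. PBS seems sufficient because binding supplies the blinking, but your probe is brighter in this mixture, so expect localisation error to fall by about a third. Binding times stay similar, so thiol-induced blinking need not deter you. Which ingredient helps is unproven. Confirm the gain on the same cells at identical settings, comparing photons per frame, precision and event duration before merging localisations.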